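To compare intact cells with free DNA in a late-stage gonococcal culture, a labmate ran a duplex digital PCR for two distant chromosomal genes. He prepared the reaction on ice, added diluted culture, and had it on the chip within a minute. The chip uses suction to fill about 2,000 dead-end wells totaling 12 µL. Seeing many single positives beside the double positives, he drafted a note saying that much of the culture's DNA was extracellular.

Some of that free DNA may have been released in his reaction tube. Gonococci can lyse in alkaline PCR reagents, turning would-be double positives into scattered singles. Neither ice nor speed guarantees protection, so his conclusion needs a run in which the cells are already isolated when the reagents arrive.

He should first load 2.5 µL of Graver-Wade medium containing about 250 colony-forming units. Next comes 8 µL of cell-free mix containing 5 µL of 2x master mix, followed immediately by oil. Cycling should begin with 10 minutes at 95°C. Lysis now leaves each cell's genes in a single well.

Mean cells per well is ln[q0/(qA × qB)], with q0 the double-negative fraction and qA and qB the fractions negative for each gene. He should also test equally diluted supernatant, prepared at 1,000 × g for 15 minutes. Similar numbers of singles in both samples support his interpretation, while an excess in the suspension suggests handling damage. The bias from a one-minute premix is unknown, and a parallel premixed chip would measure it.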